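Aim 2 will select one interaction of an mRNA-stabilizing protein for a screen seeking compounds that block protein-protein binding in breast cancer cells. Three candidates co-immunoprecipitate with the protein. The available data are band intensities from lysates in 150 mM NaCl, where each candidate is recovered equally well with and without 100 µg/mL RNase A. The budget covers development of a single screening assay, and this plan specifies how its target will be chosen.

No candidate will advance on the existing intensities, because RNA inside compact particles can escape cleavage at 150 mM and mimic a protein link. How often this happens is unknown, so we will test our bait directly.

In four independent experiments, lysates will be brought to 150, 450 or 600 mM NaCl before receiving 100 µg/mL RNase A. Every concentration will have a matched mock digestion, with identical incubation and washing. Residual RNA will be measured to verify cleavage.

The endpoint will be the candidate-to-bait ratio after digestion divided by that in the matched mock. The primary comparison will use the highest salt at which the mock retains the candidate.

Candidates released by RNase there will be excluded as RNA-bridged, regardless of their behavior at 150 mM. Those lost through salt alone will be retested at an intermediate concentration and otherwise recorded as unresolved. Those remaining near one throughout will be eligible, particularly if another candidate is released alongside them. Screening will begin only after purified proteins confirm direct binding.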